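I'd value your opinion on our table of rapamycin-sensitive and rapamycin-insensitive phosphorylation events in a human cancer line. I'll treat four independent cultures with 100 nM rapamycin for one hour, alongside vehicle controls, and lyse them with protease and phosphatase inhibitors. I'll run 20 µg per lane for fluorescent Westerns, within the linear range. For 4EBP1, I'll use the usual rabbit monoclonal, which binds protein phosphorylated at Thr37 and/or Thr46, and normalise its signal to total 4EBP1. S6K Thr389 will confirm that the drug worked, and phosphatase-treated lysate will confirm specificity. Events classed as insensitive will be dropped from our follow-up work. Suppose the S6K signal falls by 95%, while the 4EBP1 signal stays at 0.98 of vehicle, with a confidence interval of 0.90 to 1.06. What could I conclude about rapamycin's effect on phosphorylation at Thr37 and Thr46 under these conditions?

With S6K phosphorylation down by 95%, inactive drug cannot explain the steady 4EBP1 signal. Working in the linear range excludes saturation, normalising to total protein accounts for changes in abundance, and loss of signal after phosphatase would show that binding requires phosphate. Your interval is also narrow enough to argue against a fall of more than about 10%. I would trust that the antibody's signal has barely changed.

What does that signal count? The antibody recognises 4EBP1 phosphorylated at Thr37, at Thr46 or at both. A molecule that starts with both phosphates and loses one therefore remains detectable. The signal would report that loss proportionately only if each site contributed separately to binding, and with the sites just nine residues apart, you cannot assume that two bulky antibodies bind at once.

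Imagine that most molecules carry both phosphates in vehicle, and rapamycin removes much of the phosphate at Thr37 while sparing Thr46. Nearly every molecule could still bind antibody, giving you 0.98 despite a large change at one site. The reverse could give the same reading, as could true resistance at both. More replicates would not separate these cases, and neither would the phosphatase control, which strips both sites together.

Resistance at both is biologically plausible, and I think it the likeliest case, because rapamycin inhibits mTORC1 incompletely and tends to spare its best substrates. But that expectation comes from outside this blot. Entering each site as insensitive would present it as a measurement, and because you drop insensitive events, a mistake would never be revisited.

You can conclude that one hour of 100 nM rapamycin leaves the combined Thr37 and/or Thr46 signal essentially unchanged in this line. Record it that way, with the individual sites marked as unresolved, and keep them on the follow-up list unless a measurement that distinguishes them, such as targeted mass spectrometry with site-localising fragments, shows that each is unaffected.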